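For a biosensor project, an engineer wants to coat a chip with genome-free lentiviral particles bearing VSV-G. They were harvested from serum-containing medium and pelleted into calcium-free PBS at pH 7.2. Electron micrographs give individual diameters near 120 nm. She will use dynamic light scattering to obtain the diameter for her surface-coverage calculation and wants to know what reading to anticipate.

Allow for a dominant peak around 400-500 nm, and test whether serum disperses it before calculating coverage. The reasoning starts with what the instrument senses.

Intensity fluctuations give a diffusion coefficient D, which becomes a diameter through d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Four times slower diffusion means four times the diameter, whether the object is one particle or many joined together.

VSV-G lentiviral particles can join together in neutral, calcium-free buffer once purification strips away dispersing serum proteins. Large objects also scatter disproportionately, so the micrograph diameter need not predict the main peak.

It follows that restoring serum should reverse the shift. Add 0-10% serum at several particle dilutions, below pH 7.4, and calculate R = cluster peak intensity / free-particle peak intensity. R should decline with increasing serum per particle. Since serum inflates the denominator, run blanks and verify that the treated sample's signal survives 0.2 µm filtration.

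The evidence comes from one laboratory's vectors, so genome-free particles need this direct test.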